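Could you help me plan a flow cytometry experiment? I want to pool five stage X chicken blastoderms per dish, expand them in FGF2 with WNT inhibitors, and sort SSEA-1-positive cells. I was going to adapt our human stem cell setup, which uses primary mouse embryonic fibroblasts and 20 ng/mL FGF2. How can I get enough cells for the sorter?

Start by obtaining STO feeders. Your primary fibroblasts let most chicken blastoderm cells differentiate in this medium, and pooling won't prevent that. Embryos are several times likelier to give colonies on STO.

Inactivate STO with mitomycin C (10 µg/mL, two hours), wash, and plate a day ahead. Supply IWR-1 together with XAV-939, and cut FGF2 to 4 ng/mL to protect passaging. Sort within the first few passages, as growth is temporary. The supporting evidence is limited and concerns single embryos, so count the yield from one pooled dish before scaling up.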